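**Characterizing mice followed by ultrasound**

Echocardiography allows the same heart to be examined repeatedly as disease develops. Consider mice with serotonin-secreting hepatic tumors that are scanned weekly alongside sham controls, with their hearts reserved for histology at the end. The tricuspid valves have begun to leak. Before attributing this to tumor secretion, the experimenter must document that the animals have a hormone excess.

Most workers first try urinary 5-HIAA, the metabolite measured in patients. In mice, however, it may remain close to control values despite valve remodeling, making a sound model appear negative. Assay serotonin itself instead. Collect each animal's urine for 24 hours, measure unconjugated serotonin and creatinine, and compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] with concurrent shams. This value tends to rise with right valve enlargement and requires no cardiac puncture. Because experience is limited and varies among laboratories, test both analytes in a pilot before committing to either.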